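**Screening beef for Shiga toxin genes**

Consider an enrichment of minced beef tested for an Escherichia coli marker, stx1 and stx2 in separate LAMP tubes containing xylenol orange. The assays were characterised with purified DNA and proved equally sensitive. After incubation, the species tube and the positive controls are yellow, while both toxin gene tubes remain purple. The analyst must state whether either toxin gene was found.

Purple shows only that the pH stayed high. A primer set that excels on pure DNA may amplify too weakly in beef extract to change the dye, even while other sets succeed. Retest both toxin genes by qPCR or buffered LAMP, or label them unconfirmed. To validate each assay, enrich replicate portions of target-free beef spiked in tenfold steps from 1 to 10,000 CFU. Compare colour with a gel of the same tubes and with the reference assay. Stop confirming negatives only for genes whose limits agree.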